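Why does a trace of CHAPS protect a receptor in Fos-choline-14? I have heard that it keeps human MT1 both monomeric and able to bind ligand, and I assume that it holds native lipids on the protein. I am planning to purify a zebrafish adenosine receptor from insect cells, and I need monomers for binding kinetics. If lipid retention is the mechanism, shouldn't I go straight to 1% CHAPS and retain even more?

Such observations come from two separate measurements, size exclusion for particle size and a ligand assay for activity, and neither shows which lipids are present. For human MT1 from Pichia, Fos-choline-14 gives inactive monomers, adding 0.1% CHAPS gives monomers that bind, and a CHAPS-rich mixture gives oligomers or aggregates. Going higher can therefore lose you the monomers.

Lipid retention is a reasonable hypothesis, but I would not design around it. Fos-choline-14 conceivably blocks the binding site, and the extra cholesteryl hemisuccinate that accompanies added detergent perhaps deserves some of the credit.

Your receptor and host are both different, so run a small pilot from one membrane batch, with low CHAPS as the favorite. Extract in 0.25% Fos-choline-14 containing 0, 0.1% or 1% CHAPS. Purify those samples in 0.1% Fos-choline-14 containing 0, 0.1% or 0.5% CHAPS, in the same order. Use cholesteryl hemisuccinate at about a tenth of the detergent weight all the way through. Measure binding in the monomer fractions, and do your kinetics in the condition that recovers the most active monomer.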